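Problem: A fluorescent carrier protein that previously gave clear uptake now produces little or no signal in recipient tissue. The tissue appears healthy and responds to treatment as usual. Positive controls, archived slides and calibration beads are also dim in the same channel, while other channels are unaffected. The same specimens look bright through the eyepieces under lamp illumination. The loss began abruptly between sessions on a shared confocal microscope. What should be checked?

Check that channel's confocal light path, starting with the settings and then the laser. Dim beads alongside bright specimens under the lamp put the fault in the instrument.

- Another user may have changed the configuration. Reload settings from a good image, then verify laser line and power, dichroic, emission window, detector gain and pinhole. Check manual sliders too, since software won't restore them.
- The laser may be off, in standby or failing, or its delivery may be faulty. Restart the system, allow it to warm up, and have power measured at the objective. Low output points to the laser, its modulator or fiber coupling.
- The detector may have tripped its overload protection or failed. Reset it, or send the same emission to another detector. Recovery there implicates the original detector or its filters.
- The pinhole may be misaligned, particularly if each channel has its own. A disproportionate recovery of bead signal on opening it suggests realignment is needed.

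The quickest split is to scan beads while collecting a transmitted-light image with the suspect laser. If both are dimmer than before at matched settings, suspect excitation. If transmission is normal, suspect detection.

Send the facility manager before-and-after bead images and the last good date, and leave alignment to them. Meanwhile, use another confocal or widefield system with its own controls, and avoid pooling intensities across the fault or repair.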